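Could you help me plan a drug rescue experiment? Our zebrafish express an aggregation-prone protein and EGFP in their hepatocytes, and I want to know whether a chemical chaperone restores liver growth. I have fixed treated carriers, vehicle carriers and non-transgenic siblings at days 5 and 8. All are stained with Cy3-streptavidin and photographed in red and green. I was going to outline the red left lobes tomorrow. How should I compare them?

Look for green liver lacking red first. Streptavidin detects endogenous biotin, so sick livers alone may lose staining, and restored staining could masquerade as regrowth. If staining is complete everywhere, keep Cy3. Otherwise, trace both channels independently at an age when carriers show both. Check that exp(mean ln(EGFP area / Cy3 area)) has a confidence interval close to one, with no size trend. Then trace all carriers, treated or not, by EGFP and siblings by Cy3. If the labels disagree, use sections. This substitution rests on one model, so check some older livers anatomically.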